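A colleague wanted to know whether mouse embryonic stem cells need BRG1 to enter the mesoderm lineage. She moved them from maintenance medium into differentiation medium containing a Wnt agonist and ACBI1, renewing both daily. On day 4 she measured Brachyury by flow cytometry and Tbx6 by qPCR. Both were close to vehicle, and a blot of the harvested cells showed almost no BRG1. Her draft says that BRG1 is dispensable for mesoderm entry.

The draft goes beyond the experiment, because the cells began differentiating with their BRG1 still present. Even rapid degradation may leave enough protein for the first hours, and the chromatin it maintained may persist longer. A harvest blot addresses neither possibility. The most useful change is to remove BRG1 before changing the medium.

1. Establish a dose that depletes BRG1 while leaving these cells viable, using 0.5 µM as a starting point.
2. Give that dose, or matched DMSO, in maintenance medium 24 hours before differentiation.
3. At the medium change, check parallel wells for BRG1 loss and retained OCT4 and NANOG. Mouse stem cells rely on BRG1 for self-renewal, so this control matters. If those markers fall, adjust the dose or lead time and check again.
4. Differentiate at equal densities with fresh compound daily. Make this continuously treated group the primary comparison with vehicle.
5. Find how early treatment must begin by starting other wells on days 0, 1, 2 and 3, all dosed until harvest.
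6. Find how long it must last by pretreating further wells and washing out on days 0, 1, 2 and 3. Blot a day after each washout to verify recovery.
7. Measure Brachyury and SOX2 together by flow cytometry, since one marker can conceal a shifted minority, and repeat the qPCR. For each readout, select the shortest treatment that reproduces continuous exposure.
8. Confirm any phenotype with Smarca4 knockdown established before differentiation, because ACBI1 also degrades SMARCA2 and PBRM1.

If cells are scarce, she should keep vehicle, continuous treatment, the day 0 start, and the day 0 and day 3 washouts.

The one-day lead is borrowed from human neural induction and may not transfer to mouse mesoderm. These arms will test that. Meanwhile, she can say only that treatment begun with differentiation left her two markers unchanged.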